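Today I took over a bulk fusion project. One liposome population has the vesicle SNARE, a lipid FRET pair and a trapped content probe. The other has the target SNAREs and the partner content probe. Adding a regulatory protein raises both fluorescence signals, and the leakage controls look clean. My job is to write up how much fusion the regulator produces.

What would convince me that these heights measure fusion? The same reaction should give a similar answer with the probes on the opposite liposomes, and nobody has tried that. It can fail badly, notably with neuronal SNAREs and synaptotagmin-1 C2AB. Dye might move without fusion, or a few active vesicles might fuse repeatedly and skew the content probe ratio. Both explanations are unproven, but more replicates or leakage controls would expose neither.

So I need four batches. In one pair, the vesicle liposomes get the lipid dyes and the first content probe. In the other, the target liposomes get them, and the partner probe moves across too. I will confirm matching size, lipid concentration, protein incorporation and spectra, then run both pairs at equal lipid concentrations, with and without regulator, across independent preparations.

The write-up will give each orientation separately. A gap larger than the variation between preparations means I cannot quote either, or their mean, as the extent of fusion. Agreement would let me proceed to calibration, provided contents mix too.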